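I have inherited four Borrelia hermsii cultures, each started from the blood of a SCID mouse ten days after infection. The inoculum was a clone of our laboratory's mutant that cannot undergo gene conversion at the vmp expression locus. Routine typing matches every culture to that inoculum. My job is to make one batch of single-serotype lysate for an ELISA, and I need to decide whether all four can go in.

Would ten days in a mouse have changed the serotype? With wild-type cells I would expect mostly mixed cultures and want an earlier harvest, because switching continues without antibodies. But those variants arise through gene conversion at the expression locus, which this mutant cannot carry out. That source of mixtures is absent, so I can take the matching results at face value. I will pool all four, make the lysate and confirm the Vmp on our usual immunoblot. The harvest day can stay as it is.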